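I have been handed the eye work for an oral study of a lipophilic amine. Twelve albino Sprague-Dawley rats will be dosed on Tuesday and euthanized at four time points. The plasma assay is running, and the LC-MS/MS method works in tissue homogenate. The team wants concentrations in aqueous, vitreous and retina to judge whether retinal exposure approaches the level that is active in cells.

The usual approach is to dissect the eye fresh, and its flaw is that bits of retinal pigment epithelium (RPE) and choroid cling to the retina. If they make up a mass fraction f of the sample and hold R times the retinal concentration, measured/true = 1 + f(R − 1). Melanin binding can push R to 100, where 1% carryover doubles the answer. In that case I would fix the globe in 10% formalin for 90 minutes to get a cleaner peel.

A lipophilic amine could well bind melanin, but these rats are albino, so there is no melanin to load. Even if R were 3, a 2% carryover would add only 4%. Fixation could meanwhile lower posterior concentrations in albino eyes by a third to a half. I will dissect fresh.

1. Immediately after euthanasia, with the eye still in its socket, I will draw about 10 µL of aqueous through the cornea with a 30G syringe.
2. I will puncture 2 mm behind the limbus with a 20G needle, collect about 6 µL of vitreous in a glass capillary, and freeze both fluids.
3. I will enucleate, trim the globe and move it to a chilled dish.
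4. I will cut around the limbus and take away the cornea, iris-ciliary body and lens.
5. I will quarter the eyecup and clear the remaining vitreous, which would otherwise distort the tissue weight.
6. I will free the retina at the optic nerve and ora serrata, lift it into a tared tube, weigh it and freeze it, cleaning my tools between eyes.
7. I will homogenize with internal standard, extract, and quantify against standards prepared in blank retina.

Then I can report ng/g at each time point, reminding the team that this is total drug rather than free drug.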